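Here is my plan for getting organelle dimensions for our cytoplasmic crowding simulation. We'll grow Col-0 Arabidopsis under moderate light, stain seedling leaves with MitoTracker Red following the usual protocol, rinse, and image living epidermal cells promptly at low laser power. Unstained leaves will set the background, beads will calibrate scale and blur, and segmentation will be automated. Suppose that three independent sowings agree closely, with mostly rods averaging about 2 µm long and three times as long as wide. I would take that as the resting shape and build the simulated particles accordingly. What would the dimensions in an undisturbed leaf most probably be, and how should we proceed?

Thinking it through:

Rods of 2 µm by about 0.7 µm are believable for plant mitochondria, so the number itself raises no alarm. Beads address scale and blur, unstained leaves address chlorophyll background, and low power limits light damage. Agreement between sowings shows reproducibility, but every sowing undergoes the same preparation.

What does that preparation do besides label? The usual protocol immerses or infiltrates the leaf in dye solution, then mounts it wet under glass. That restricts gas exchange in a tissue that normally breathes through air spaces. Low oxygen can make plant mitochondria elongate and enlarge, as fusion outpaces division. MitoTracker itself accumulates in mitochondria, reacts with thiols and can impair respiration. Prompt imaging would not undo changes that developed during staining, and the unstained controls cannot reveal them because their mitochondria are invisible.

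The direction needs some thought. Wounding or oxidative injury tends to produce rounded, swollen or fragmented mitochondria, which fits poorly with a population of mostly rods. Dilute DMSO seems a minor concern. Elongation during staining and mounting fits better, particularly as leaf mitochondria are commonly small spheres and short ovals.

My expectation is that undisturbed mitochondria are shorter and rounder, roughly 1 µm long and 0.6 to 0.8 µm wide, with a minority of longer rods. I am moderately confident about the direction and less so about those figures.

I would hold off fixing the particles at three to one. Instead, I would measure a Col-0 line expressing a matrix-targeted fluorescent protein, imaging intact seedlings immediately in a gas-permeable mount, and put some of the same line through the staining protocol to see whether the rods appear. The simulation should use the size distribution from the unstained reporter leaves.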